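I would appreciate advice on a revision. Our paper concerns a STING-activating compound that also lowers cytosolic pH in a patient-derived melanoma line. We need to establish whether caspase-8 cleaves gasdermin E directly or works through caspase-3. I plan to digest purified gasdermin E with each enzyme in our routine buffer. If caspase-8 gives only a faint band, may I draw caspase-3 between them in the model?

A faint band would not justify that arrow. Caspase-8 cleaves gasdermin E poorly in routine buffer but substantially better at pH 6.5, so include that condition from the outset.

Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, and bring aliquots to pH 6.5, 7.0 and 7.4 at 37 °C. In each, incubate 2 µM substrate with and without 100 nM enzyme. Put the 0, 30 and 120 minute samples on the same gel and compare the proportion cut. At pH 6.5, confirm that a caspase inhibitor and the D270A mutation each remove the product. Weak cutting everywhere calls first for checks of enzyme activity, dose and time.

Then measure the pH of your treated cells and deplete each caspase separately, because both produce the same fragment. Pyroptosis depends on caspase-8 in A375 cells given DHN, but your line and compound need their own check. Draw the model from the pH series and depletions together, and give the assay pH in the legend.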